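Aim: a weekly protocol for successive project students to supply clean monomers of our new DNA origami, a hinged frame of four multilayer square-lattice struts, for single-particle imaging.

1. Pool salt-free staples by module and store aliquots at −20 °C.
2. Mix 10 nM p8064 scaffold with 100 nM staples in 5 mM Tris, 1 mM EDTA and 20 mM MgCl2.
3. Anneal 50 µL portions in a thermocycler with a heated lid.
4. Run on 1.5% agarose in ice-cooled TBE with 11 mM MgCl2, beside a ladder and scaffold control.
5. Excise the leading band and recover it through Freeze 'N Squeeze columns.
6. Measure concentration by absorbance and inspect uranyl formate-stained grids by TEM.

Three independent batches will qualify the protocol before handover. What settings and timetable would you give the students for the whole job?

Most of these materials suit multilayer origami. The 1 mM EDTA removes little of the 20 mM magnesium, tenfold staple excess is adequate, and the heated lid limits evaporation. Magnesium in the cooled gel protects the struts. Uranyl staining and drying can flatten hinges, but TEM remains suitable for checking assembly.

That leaves the anneal. Would extra days buy more monomers? Finished frames might stick together while warm, but principles cannot say whether that outweighs better folding. Experimental evidence from a few similar designs indicates that folding finishes within hours, around 65–58 °C, and that longer ramps mainly add aggregates.

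Give the students 15 minutes at 67 °C, 30 minutes per degree from 65 to 58 °C, then rapid cooling to 4 °C. Fold on day one, purify on day two and image on day three. Check one batch before qualifying three. A sharp monomer band with intact frames by TEM confirms the program. Incomplete frames suggest a lower window or too short a dwell, while dominant multimers call for trimming the coolest steps.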